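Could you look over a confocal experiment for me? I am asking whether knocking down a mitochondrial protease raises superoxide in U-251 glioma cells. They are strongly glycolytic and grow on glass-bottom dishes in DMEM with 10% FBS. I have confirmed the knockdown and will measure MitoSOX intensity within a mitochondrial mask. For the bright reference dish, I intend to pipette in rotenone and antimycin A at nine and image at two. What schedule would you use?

Keep your timing, but move the reference dish into glucose-free medium when you add the drugs. In your usual DMEM it could remain nearly as dim as vehicle, even with more antimycin. Glucose probably keeps ATP and antioxidant NADPH available. Removing it does little alone, but removing it during respiratory inhibition can brighten the cells greatly.

At nine, rinse twice with warm PBS. Add glucose-free DMEM containing normal glutamine and cystine, dialyzed FBS, 0.5 µM rotenone and 100 µM antimycin A. That is a lot of antimycin, so try 1–10 µM too and retain the lowest effective dose. At about half past one, load 5 µM MitoSOX for 30 minutes, then wash and image. Avoid standard HBSS, which would restore glucose. Reduce the dye if nuclei light up.

Not every lab sees this dependence, so begin with four dishes covering drugs and vehicle in both media, imaged at identical settings. Exclude dead cells with a compatible viability stain, and shorten the exposure if many die, as SLC7A11-rich cells can within hours.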